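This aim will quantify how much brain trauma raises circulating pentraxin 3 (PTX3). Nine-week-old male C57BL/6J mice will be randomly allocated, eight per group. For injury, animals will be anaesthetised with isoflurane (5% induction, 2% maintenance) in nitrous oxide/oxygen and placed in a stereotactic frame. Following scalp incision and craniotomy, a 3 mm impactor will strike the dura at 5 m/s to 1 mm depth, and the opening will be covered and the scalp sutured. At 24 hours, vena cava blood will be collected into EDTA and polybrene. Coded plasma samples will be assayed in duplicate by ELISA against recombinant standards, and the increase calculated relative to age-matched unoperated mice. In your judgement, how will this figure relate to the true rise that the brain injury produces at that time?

Let's take the assay first. An ELISA calibrated with recombinant protein in buffer assumes that native PTX3 in plasma behaves similarly. Multimers, EDTA or polybrene might shift recovery, but both groups share them, so we expect little effect on the fold change.

The comparison makes a bigger assumption, which is that the groups differ only in brain injury. That would suit a marker made only by brain, but PTX3 is an acute-phase protein released by endothelium, fibroblasts and myeloid cells wherever tissue is damaged. Our injured mice also undergo anaesthesia, head fixation, a scalp incision, bone removal and suturing. Our controls undergo none of these.

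For that to be negligible, the surgical response would have to be small beside the response to a 3 mm focal impact. At 24 hours we have a fresh skin and skull wound draining directly into the circulation, so it could plausibly account for a large share, even most, of the rise.

We should therefore expect the figure to overestimate the rise caused by brain injury, because it measures surgery plus impact. We need a sham group with identical anaesthesia, craniotomy and closure, bled at 24 hours. Injured minus sham estimates the impact's contribution, while sham minus unoperated shows the surgery's.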